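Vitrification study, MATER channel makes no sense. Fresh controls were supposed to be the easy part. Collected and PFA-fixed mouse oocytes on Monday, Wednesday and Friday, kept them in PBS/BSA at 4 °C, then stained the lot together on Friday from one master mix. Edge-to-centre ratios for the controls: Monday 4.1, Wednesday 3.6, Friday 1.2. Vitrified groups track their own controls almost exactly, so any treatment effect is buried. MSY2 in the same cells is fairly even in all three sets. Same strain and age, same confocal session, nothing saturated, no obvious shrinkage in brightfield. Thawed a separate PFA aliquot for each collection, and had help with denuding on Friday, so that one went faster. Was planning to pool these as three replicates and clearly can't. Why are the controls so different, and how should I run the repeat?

Storage after fixation is my best bet: the ratios follow four, two and zero days in the fridge. MATER is a lattice protein found throughout the cytoplasm, but after PFA even a night in buffer or primary can create a false rim, probably because incompletely fixed protein redistributes. MSY2 is much less affected, so its even staining fits. Friday's 1.2 is probably closest to the truth. Check the raw intensities to see whether the centres dimmed or the edges brightened.

Friday's faster denuding is next, since time spent alive in hyaluronidase and handling medium could change the pattern. Differences between PFA aliquots or fixation times come third.

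The storage effect varies between labs, so check it: split one collection into fast and deliberately slow denuding, fix from one aliquot, then stain half of each immediately and half after four days, always with a one hour primary. A ratio that rises with waiting confirms the artefact. If all four match, compare aliquots.

For the repeat, fix each vitrified group alongside its control, with matched handling and a set recovery after warming, say two hours. Use one lot of fresh 4% PFA for a timed 30 minutes, quench in 100 mM glycine, wash, permeabilise and stain that day, with the primary for one hour at room temperature. If you must pause overnight, do so after the primary, in buffer at 4 °C. If rims persist, titrate the primary or check sections, since incubating longer can worsen them. Run at least three collections, analysed with collection as a block.

You can still compare groups within each existing day, but trust Friday's most. Their close tracking suggests any vitrification effect on this ratio is small, though the rim could mask one in the stored sets.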